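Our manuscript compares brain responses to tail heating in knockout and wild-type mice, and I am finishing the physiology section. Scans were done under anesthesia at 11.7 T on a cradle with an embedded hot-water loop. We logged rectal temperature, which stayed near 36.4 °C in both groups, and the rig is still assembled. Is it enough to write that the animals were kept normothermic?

That sentence covers only the core. A floor that alone offsets the body's heat loss can be hot enough to excite nociceptors, which begin responding at about 40–42 °C.

Run a session with the original cradle, coil and water settings, using slim fiber-optic probes calibrated inside the magnet. After rectal temperature settles in the bore, measure under the mouse at the loop, mid-trunk and front, along with back, scalp and air. Report each site beside the temperature actually delivered to the tail skin.

If that proves impossible, write: "Skin temperature was not measured. Comparable cradles give about 35 °C dorsally and ventral hot spots of 40–47 °C, with conventional designs at the upper end. Background noxious heat may have altered evoked responses." Keep the word "may", because that range has limited support and the effect on fMRI is untested.

If contact exceeds about 39 °C, scan future cohorts on a grid in a heated chamber with 36 °C air, keeping core, back and belly within about 0.5 °C of target.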